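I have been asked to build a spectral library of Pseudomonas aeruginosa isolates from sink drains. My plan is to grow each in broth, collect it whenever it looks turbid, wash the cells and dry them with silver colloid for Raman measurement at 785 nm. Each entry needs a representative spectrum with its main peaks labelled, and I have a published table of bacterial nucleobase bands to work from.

Above all, I must replace "whenever it looks turbid" with a set harvest time. Washed, dried P. aeruginosa can give mostly pyocyanin bands at 6 hours and almost none at 3 or 24, even when the oldest broth is blue-green. Other isolates fit the nucleobase table, so I need to find out which kind each of mine is.

I will sample at 3, 6 and 24 hours on three separate days, adjusting to OD 0.3 because density can shift the pattern too. After three water washes, each pellet from 1 mL gets 80 µL of colloid. Beside these I will dry blank colloid, a pyocyanin standard, and 60 µL of the last wash, filtered at 0.22 µm, with 80 µL of colloid.

Pigment bands found only with cells count as cell-associated. If the wash has them too, I wash more and repeat. If they never appear, I turn to nucleobase standards, without calling the isolate a non-producer.

Then I will choose one repeatable harvest time for the library and label each entry from the standards its whole pattern matches.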